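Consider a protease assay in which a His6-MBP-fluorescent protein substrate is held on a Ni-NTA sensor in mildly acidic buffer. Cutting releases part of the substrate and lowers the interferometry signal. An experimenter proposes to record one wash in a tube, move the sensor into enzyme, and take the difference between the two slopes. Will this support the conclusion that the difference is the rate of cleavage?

It will not, as we can see by accounting for what leaves the sensor. Write the rate of signal loss during the reaction as R = C + D, where C is cleavage and D is wash-off at that stage. The first wash measures another rate, W. The proposed estimate is R − W = C + (D − W), which equals C only when D equals W.

In short, room-temperature BLItz runs with these substrates near pH 5.5, in acetate-phosphate with 2 M NaCl and 5% glycerol at 2200 rpm, signal falls moderately in a first tube wash and stops falling in a following drop wash. W then exceeds D, and the subtraction underestimates cleavage.

We therefore want to make D small and measure it at the right stage. Released substrate might rebind in the small drop, or loosely bound protein might simply be gone by then. Because the washes differ in order, duration, shape and volume, we reproduce the whole sequence:

1. Load 14 µM purified substrate for 60 seconds in a 4 µL drop.
2. Wash for 60 seconds in a 250 µL tube.
3. Wash for 30 seconds in a 4 µL drop of reaction buffer, adding a further DMSO-matched wash if the reaction contains DMSO.
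4. Run proteolysis in a 4 µL drop.

A buffer blank and an inactive enzyme have C = 0, so taking them through these steps measures D.

To separate vessel from time, pass one loaded sensor through enzyme-free buffer in a tube, drop, fresh tube and fresh drop, for 60 seconds each, ignoring transfer jumps. A decline that returns and stops again calls for drops. A flat second tube means that washing time explains it and either vessel will serve. If drops also decline, subtract the matched blank and try a pH above 6 if the enzyme tolerates it.

When the matched controls are nearly flat, take R as the cleavage signal.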